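Staining for F4/80 together with a division marker is meant to show whether macrophages are multiplying. In brown fat from cold-exposed mice, the stain also captures dendritic cells, which probably account for most of the dividing cells. The staining is real, so background controls raise no alarm.

Genus-specific PCR is similarly meant to inventory Pseudo-nitzschia diatoms. In Arctic water, the primers also copy a diatom of another genus, giving a product that passes the size filter and inflates the species count. In each method, an unintended member passes the only test of identity.

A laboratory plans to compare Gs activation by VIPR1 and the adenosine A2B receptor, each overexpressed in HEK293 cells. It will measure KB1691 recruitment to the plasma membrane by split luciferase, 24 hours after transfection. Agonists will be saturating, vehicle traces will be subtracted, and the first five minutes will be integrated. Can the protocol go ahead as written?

Again a single test decides what is counted, and everything passing it will enlarge the total. KB1691 takes the place of the stain or primers, and Gq/11, activated by both receptors, is the unintended member. Its signal is real and agonist-dependent, so it survives vehicle subtraction. Both Gs values will be too high, and unequal additions could reverse their ranking.

The protocol needs amending because KB1691, like Nb37, also reports Gq/11-dependent activity. No extra stain or sequence can separate the light, so use an inhibitor. For each receptor, preincubate cells for 30 minutes at 37°C with 1 µM YM-254890 or 0.1% DMSO, and retain these during measurement. Inspect the full vehicle-corrected time courses, then integrate and compare the responses left with Gq/11 blocked.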